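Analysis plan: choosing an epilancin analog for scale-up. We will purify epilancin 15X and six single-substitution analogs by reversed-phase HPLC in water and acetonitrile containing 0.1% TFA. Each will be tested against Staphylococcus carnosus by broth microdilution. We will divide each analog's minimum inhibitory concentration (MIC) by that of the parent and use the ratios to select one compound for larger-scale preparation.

Simply drying TFA-purified epilancin and dissolving it in water makes it look much weaker, probably because trifluoroacetate remains. HCl exchange lowers the MICs of 15X and is the best bet for its analogs. All seven peptides will therefore be dried, then dissolved in 2 mM HCl, frozen and lyophilized overnight, for three rounds in total. Final stocks will be made in sterile water and their concentrations measured, since salt mass changes and handling loses peptide. To keep preparation differences from passing as substitution effects, only MICs from these identically treated stocks will enter the ranking.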